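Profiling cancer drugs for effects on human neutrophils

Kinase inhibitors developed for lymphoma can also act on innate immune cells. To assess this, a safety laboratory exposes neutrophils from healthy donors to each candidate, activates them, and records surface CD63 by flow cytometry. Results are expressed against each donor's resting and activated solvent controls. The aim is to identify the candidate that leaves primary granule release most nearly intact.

Residual CD63 staining does not establish that secretion survives. Other vesicles also deliver this protein, and cells can retain roughly half the activated signal while releasing no myeloperoxidase (MPO) above background. As this varies with the pathway inhibited, an apparently mild candidate may be among the most suppressive.

Measure MPO in the supernatant by ELISA, and stain cells from the same wells for CD63 and viability. Exclude cytotoxic conditions, in which leakage could pass for preserved secretion. Include a matched, nonactivated sample for every drug, since impaired kinase signaling may reduce resting CD63 and exaggerate inhibition judged against solvent.

Define the response as the activated value minus the nonactivated value under the same treatment. Percent inhibition then equals 100 × (1 − drug response / solvent response). Compute it per donor, average at least three independent experiments, and favor the lowest MPO inhibition, presenting CD63 as supporting information.

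The underlying evidence is sparse and comes from mouse cells. Comparing the two readouts and the resting samples shows whether it applies to brief drug exposure in human cells.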